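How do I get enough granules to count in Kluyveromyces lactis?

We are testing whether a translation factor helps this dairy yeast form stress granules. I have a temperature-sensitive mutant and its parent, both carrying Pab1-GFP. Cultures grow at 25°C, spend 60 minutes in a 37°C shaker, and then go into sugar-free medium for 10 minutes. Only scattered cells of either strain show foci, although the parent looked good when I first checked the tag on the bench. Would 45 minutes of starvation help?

I would cut the heating before touching the starvation time. In Saccharomyces cerevisiae, an hour at 37°C can inhibit the granules that normally follow glucose removal. With your parent nearly blank, a defective mutant has no room to look worse. Waiting longer is a poor remedy, because in that species granules appear within about 10 minutes and may be resolving by 30. Late images can also miss a delay in assembly.

This rests on limited evidence from another yeast, so check it in K. lactis as follows.

First, take a mid-log parent culture grown at 25°C and give aliquots 0, 10, 20, 30 or 60 minutes at 37°C. Resuspend them in glucose medium that is already warm, since a flask placed in a shaker heats slowly.

Second, divide each aliquot and wash into medium with or without glucose. Keep heated samples warm to limit protein recovery in the eventual mutant experiment, remembering that this adds heat exposure. Photograph them after 10 minutes.

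Third, subtract the fed percentage of cells with foci from the starved percentage. A usable hold leaves this difference close to the unheated value. Ten minutes is the one to try first, and if even that weakens the response, reduce the time or temperature. Simply showing that heat produces no foci tells you nothing about inhibition.

Fourth, apply your chosen hold to both strains, with 25°C and fed controls. Count at least 100 cells per sample from coded images in each of three biological replicates. Look for a substantially larger drop in the mutant than in the parent, and test it as a genotype-by-temperature interaction.

Finally, if the mutant responds normally, its protein may still be working. Pilot an hour at a semi-permissive temperature such as 33°C, or use a repressible promoter. Trust a negative only after verifying that the protein or its activity is gone.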